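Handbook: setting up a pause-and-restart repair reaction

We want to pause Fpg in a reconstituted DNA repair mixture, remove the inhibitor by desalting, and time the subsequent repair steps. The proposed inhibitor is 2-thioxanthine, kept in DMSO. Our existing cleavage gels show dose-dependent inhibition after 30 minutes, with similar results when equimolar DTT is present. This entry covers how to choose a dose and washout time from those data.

The usual approach is to treat inhibition that survives DTT as reversible binding and dose at several times the IC50. However, 2-thioxanthine in DMSO can form a disulfide that oxidises the zinc finger, and equimolar DTT may merely halve the rate. An endpoint hides that slowing, and desalting will not repair the enzyme. Establish whether a restart is possible first.

1. Examine the stock by LC-MS and assay it beside fresh, reduced compound made up without DMSO. If only the stored material inhibits, the nominal thione concentration is no guide to dose.

2. Set up 200 µl wells with 5 µM Fpg and 100 µM PAR in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO. PAR reports free zinc, so omit EDTA, which competes for it.

3. Add compound from the intended dose up to 10 mM, if soluble. Include solvent alone, compound without enzyme, and xanthine, the oxygen analogue, to expose background signals. Add a known zinc ejector to separate wells so that a negative result is meaningful.

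4. Read at 500 nm for an hour at room temperature. Calibrate with zinc sulfate, with and without compound, to catch interference.

5. Fit zinc released per enzyme to A(1 − exp(−kt)). An amplitude A near one means the finger is emptied, and k gives the speed.

6. Repeat with equimolar DTT and, separately, fivefold excess TCEP over compound. Compare rates side by side, because weak protection by DTT is compatible with oxidation.

7. Measure activity under matched conditions, since release at high doses need not explain inhibition at yours.

8. Check the protein by non-reducing mass spectrometry, because chelation and unfolding also free zinc. An internal disulfide subtracts 2 Da, and a mixed disulfide adds the thione's mass minus 2 Da.

9. Choose a washout time only if zinc stays bound, the mass is unchanged and dilution restores activity. Otherwise, find another way to pause the reaction.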